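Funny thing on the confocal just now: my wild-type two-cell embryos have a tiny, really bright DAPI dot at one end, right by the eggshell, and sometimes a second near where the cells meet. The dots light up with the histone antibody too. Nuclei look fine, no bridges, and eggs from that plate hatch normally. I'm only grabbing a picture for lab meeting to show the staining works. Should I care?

No, those are the polar bodies, and they're perfectly normal. They contain the chromosomes discarded during the oocyte's two meiotic divisions, so they're compact, very bright with DAPI and full of histones. The first stays by the eggshell, usually at the anterior end, while the second stays against the embryo and often gets drawn in between the two cells.

Go ahead and take the picture. Set the exposure for the nuclei, even if the dots saturate, and label them on the slide, since someone is bound to ask.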